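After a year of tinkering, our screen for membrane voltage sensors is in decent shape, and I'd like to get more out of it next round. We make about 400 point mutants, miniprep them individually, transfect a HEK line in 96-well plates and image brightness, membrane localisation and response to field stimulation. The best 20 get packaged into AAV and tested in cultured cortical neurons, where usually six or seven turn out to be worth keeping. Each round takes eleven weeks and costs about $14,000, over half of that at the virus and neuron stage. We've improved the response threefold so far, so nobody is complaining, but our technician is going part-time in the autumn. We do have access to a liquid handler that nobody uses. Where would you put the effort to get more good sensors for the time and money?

I'd put the effort into a cheap neuron test before AAV, since two thirds of your most expensive candidates are discarded. Transfect the top 20 to 30 directly into cortical neurons by calcium phosphate or lipofection, alongside your current best sensor, and package only the best eight. Sparse transfection is enough for imaging. First try it on last round's 20 to check that it picks out the known winners. If it is too variable or laborious, try small-scale crude AAV preparations instead.

Next, combine the mutations you already have. Devoting a quarter of the library to combinations of winners, and another share to saturating the best positions, will probably yield more than fresh point mutants alone. Also check which HEK measurements predicted success in past rounds, since reweighting the ranking costs nothing. If you don't score speed, add it, because slow sensors can look excellent in HEK cells yet miss spikes.

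Use the liquid handler for magnetic bead minipreps, DNA normalisation and transfection mixes, which will mainly save hands-on time. Have your technician set it up before autumn, validate it on one previously screened plate and train a second person. Keep the library at 400 until that runs smoothly.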